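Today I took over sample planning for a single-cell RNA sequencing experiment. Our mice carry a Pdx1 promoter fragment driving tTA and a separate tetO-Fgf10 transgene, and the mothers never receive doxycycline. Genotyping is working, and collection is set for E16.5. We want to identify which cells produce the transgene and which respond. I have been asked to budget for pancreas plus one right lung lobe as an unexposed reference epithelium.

Late expression patterns arise from whichever cells keep a promoter running. Early lung expresses Pdx1 faintly, and FGF10 apparently keeps those progenitors around. Without doxycycline, our system permits that feedback throughout development. Direct Pdx1-FGF10 constructs deform lungs in roughly half of founders, though I must check our two-part design myself.

I will therefore budget for lung as a likely source. Since one lobe alone may be involved, I will barcode every lobe separately and reserve tissue from each for transgene in situ hybridization. Littermates lacking both transgenes will supply my unexposed reference.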